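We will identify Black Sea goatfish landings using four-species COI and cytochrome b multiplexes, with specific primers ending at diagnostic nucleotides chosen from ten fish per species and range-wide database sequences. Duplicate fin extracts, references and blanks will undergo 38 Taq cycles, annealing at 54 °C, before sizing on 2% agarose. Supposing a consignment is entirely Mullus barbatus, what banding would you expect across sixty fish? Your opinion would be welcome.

All sixty fish should give the same pattern: the Mullus barbatus band at its designed size in each multiplex, plus any common control product you include, with no diagnostic bands for the other three species. Duplicates should agree and match the reference, and blanks should show no target bands.

A fish carrying a variant under a primer's 3′ end could lose its band. However, choosing sites from ten fish per species and range-wide sequences makes a common overlooked variant unlikely. A rare one would usually affect only one marker, leaving the other to identify the fish. The design suits its purpose, and I would run it as described.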